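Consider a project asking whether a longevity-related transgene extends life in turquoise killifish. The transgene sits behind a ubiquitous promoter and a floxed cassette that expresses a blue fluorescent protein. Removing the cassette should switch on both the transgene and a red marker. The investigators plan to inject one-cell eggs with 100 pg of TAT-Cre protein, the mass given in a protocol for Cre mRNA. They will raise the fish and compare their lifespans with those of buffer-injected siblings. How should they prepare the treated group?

A hasty survival curve could dismiss a transgene that was never switched on. In zebrafish zygotes, 100 pg of TAT-Cre produces no detectable recombination, and 0.5 ng yields mostly mosaics. About 1 ng leaves roughly two thirds of carriers healthy and fully converted. A dose of 10 ng converts every healthy larva, but kills or deforms about half the embryos.

Killifish may need a different amount, so set the dose before starting the ageing cohort.

1. Divide a clutch among mock injection and 0.5, 1, 2 and 5 ng of protein. Start with 2 nL at 1 µg/µL for the 2 ng group, adapting the calibrated volume to the egg.
2. Inject into the cell itself.
3. Record early health, then score colour at a stage when inherited and early-made blue protein has had time to fade.
4. Count only fish that have lost blue as fully converted, since mosaics also show red. Check a few by PCR for the intact cassette.

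Build the lifespan cohort with the dose that gives the most healthy, fully converted fish.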